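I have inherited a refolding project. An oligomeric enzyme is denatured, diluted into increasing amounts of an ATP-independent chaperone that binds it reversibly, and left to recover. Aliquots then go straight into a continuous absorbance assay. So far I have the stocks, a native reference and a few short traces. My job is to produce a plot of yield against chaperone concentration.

A quick plot of initial rates could show the chaperone blocking folding when it is only delaying assembly. Bound subunits may be close to native, but after dilution they keep getting recaptured before finding partners. The more chaperone I add, the more activity an early slope will miss.

Recording time therefore matters most. I'll try the top concentration for 30–60 minutes, since the lag could exceed ten, and continue if the curve is still steepening. Every sample needs the same enzyme concentration and dilution, ample substrate and an immediate start.

Then I'll use a sliding window to locate each trace's steepest sustained linear part. My yield is that slope divided by the native enzyme's steepest slope, both blank-corrected, times 100. I'll list lags separately and mark yields as lower bounds if substrate or product becomes limiting.

This picture rests on GAPDH with trigger factor, so I need to test it here. More enzyme at a fixed chaperone ratio should shorten the lag, and activation should be much faster than refolding from denaturant.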